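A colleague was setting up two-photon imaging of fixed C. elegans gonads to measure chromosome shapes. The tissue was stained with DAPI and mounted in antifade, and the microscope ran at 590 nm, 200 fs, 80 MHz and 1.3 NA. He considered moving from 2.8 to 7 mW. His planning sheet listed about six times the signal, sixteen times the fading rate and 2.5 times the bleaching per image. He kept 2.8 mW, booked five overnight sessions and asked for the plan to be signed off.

The plan should be revised, because the sixteenfold figure assumes that bleaching follows the cube of power. Exponents differ between dyes, and that one is unsafe for DNA stains. With this kind of excitation, fixed, mounted DAPI has a bleaching exponent b greater than 1 but no more than about 2. Its signal exponent s is near 1.7.

For his power ratio, r = 2.5, the fading rate rises by r^b, about 2.5–6 times. The frames needed for equal counts scale by r^(−s), falling nearly fivefold. The dose per image changes by r^(b−s), about 0.5–1.3 times. Even at the upper end, which he should plan on, five nights of scanning could become roughly one for little extra bleaching.

The supporting evidence is narrow, and these doses are calculated estimates. He should settle them as follows.

1. Prepare spare stained gonads in the actual mountant, because binding and antifade agents change how the dye behaves.
2. Plot log signal per frame, S, against log power at the specimen, and fit s below any flattening. Saturation may start near 7 mW and would worsen the trade. Drop back to low power to distinguish it from bleaching, since only saturation reverses.
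3. Follow fading on untouched fields at 2.8, 4.5 and 7 mW, correcting for laser drift. Extract the rate per frame, k, from an exponential fit or otherwise from the initial slope. Fit log k against log power to get b.
4. Rank the settings by k/S, the bleaching paid per detected photon, and adopt the quickest acceptable one. With exponential fading, the loss over N frames is 1 − exp(−kN).
5. Compare finished images at equal counts for lost signal, damage and changes in chromosome shape.

Another wavelength would need its own measurements, compared as unnormalised decays. Live worms, another stain, another mountant or different pulses would also need fresh measurements.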